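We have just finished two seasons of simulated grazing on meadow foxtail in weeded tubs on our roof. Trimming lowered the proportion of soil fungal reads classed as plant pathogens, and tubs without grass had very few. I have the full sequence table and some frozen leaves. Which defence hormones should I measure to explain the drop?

Hold off on hormones, because one fungus attacking moss could cause this drop. Weeding leaves moss behind, and grassless tubs offer different shade and moisture, so neither establishes foxtail as the host.

Divide each taxon's treatment difference in mean share by the total pathogen difference. Look up the leaders' hosts, then compare effect sizes with and without the biggest contributor and any specialists on other plants. Pursue defences only if plausible foxtail pathogens carry the response. The moss explanation remains tentative, so check it by sequencing moss and foxtail separately.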